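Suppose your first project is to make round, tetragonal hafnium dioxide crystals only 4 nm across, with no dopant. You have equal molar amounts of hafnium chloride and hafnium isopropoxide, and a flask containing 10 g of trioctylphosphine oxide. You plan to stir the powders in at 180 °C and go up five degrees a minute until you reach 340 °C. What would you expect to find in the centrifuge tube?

You would find monoclinic rods. Now take the same reagents and the same solvent, but wait until the trioctylphosphine oxide reaches 340 °C before adding anything. You get near-round dots of about 4 nm, and diffraction favors tetragonal, although cubic looks very similar at that size. Perhaps hot addition skips early nucleation that favors rods, or perhaps it drives off something volatile. The recipe works under either explanation.

Here is what you do. Premix 2 mmol of each precursor in a glovebox. Degas the solvent under vacuum for an hour at 120 °C, then take it to 340 °C under argon. Stir hard and tip in the powder against outflowing argon, using a hood and shield because flammable, corrosive vapor comes off quickly. Try two hours, sampling as you go, then cool to about 80 °C, wash with acetone and centrifuge.

You will be tempted to read the phase from a beautiful lattice image, but high-resolution imaging can turn these dots monoclinic. Keep the electron dose low, and take your phase from powder X-ray diffraction.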